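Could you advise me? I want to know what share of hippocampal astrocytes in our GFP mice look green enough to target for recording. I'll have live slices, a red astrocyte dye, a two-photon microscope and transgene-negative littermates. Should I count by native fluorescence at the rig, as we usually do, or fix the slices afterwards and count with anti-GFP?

Most people would worry about autofluorescence, but your negative littermates will show you that background.

Scoring cell types by brightness does call to mind assays in which a covered binding site makes a target seem absent. Some antibody fragments, for instance, miss intact HIV envelope assemblies, probably because adjoining subunits are in the way. In aldehyde-fixed brain, anti-GFP can likewise miss astrocytes beside bright neurons, probably because fixation conceals the epitope.

That requires a probe that must bind GFP and something that obstructs it. Your live count involves neither antibody nor fixative, since GFP supplies the light itself.

Count at the rig. Use your recording settings, take the threshold from the littermates, and divide the green, dye-labelled astrocytes by all dye-labelled astrocytes.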